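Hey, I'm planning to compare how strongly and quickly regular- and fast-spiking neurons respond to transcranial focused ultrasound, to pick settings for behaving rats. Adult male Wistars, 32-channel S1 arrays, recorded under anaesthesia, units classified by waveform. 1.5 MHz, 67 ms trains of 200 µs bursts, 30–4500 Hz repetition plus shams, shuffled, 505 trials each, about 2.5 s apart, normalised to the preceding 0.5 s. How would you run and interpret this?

Shuffling and shams should handle drift, and 505 trials should give good peristimulus histograms. The difficulty is carrying the result over to behaving rats. Anaesthetics alter inhibition, synaptic drive and distance from spike threshold, and they affect the two cell classes unequally. Baseline normalisation can't undo that, so response sizes, latencies and even the best setting could change on waking.

Your duty cycle also rises from 0.6% to 90% with repetition rate. You can still compare settings, but you can't credit a difference to rate alone.

I'd hold anaesthetic depth and temperature steady, compare each class with sham using both absolute and normalised rates, and nest units within rats. Match spike counts when comparing latencies, since onsets are easier to detect in busier cells. Include an off-target control too, because rats can hear kilohertz pulsing, especially when awake.

Treat the outcome as a shortlist that holds under that anaesthetic. Then record a low, a middle and your best-performing setting in awake, habituated rats, and choose from those data.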